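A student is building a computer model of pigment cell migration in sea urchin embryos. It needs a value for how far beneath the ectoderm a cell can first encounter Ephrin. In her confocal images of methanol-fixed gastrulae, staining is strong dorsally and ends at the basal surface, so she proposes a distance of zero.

1. Why does the methanol matter?

Like ordinary formaldehyde, it loses cytonemes, the basal filaments bearing most Ephrin signal, while the ectoderm still stains believably. Her distance could be up to 15 µm too short.

2. How should she prepare replacements?

She should drain live embryos and fix them for 20 minutes in formaldehyde in PEM (PIPES, EGTA and magnesium), verifying with phalloidin that the filaments survive.

3. What belongs in the model?

She should use the measured distances that Ephrin-positive, actin-containing filaments extend below the basal surface, viewed in profile.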